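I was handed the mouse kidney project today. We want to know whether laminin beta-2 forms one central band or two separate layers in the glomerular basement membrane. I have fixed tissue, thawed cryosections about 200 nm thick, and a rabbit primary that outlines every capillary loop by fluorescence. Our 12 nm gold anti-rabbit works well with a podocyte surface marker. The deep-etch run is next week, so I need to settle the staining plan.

If I rushed ahead with that gold secondary, I could get a few stray particles and wrongly report that laminin has no layered arrangement. Bulky gold probably enters cross-linked matrix poorly, even in thin sections. Neither my fluorescence nor the surface marker tests that.

So I'll plan three layers, with an unconjugated antibody bridging the buried primary and the gold. After refixing and quenching, I'll block overnight in 2% IgG-free BSA/PBS, then apply primary overnight, both at 4°C. Next comes unconjugated goat anti-rabbit for two to three hours at my fluorescent secondary's concentration, then 12 nm gold anti-goat at 1:15 for two hours, both at room temperature. I'll wash after each antibody and finish in 2% glutaraldehyde. Goat serum is out because the gold would bind it.

Evidence for the benefit is limited, so I'll compare particles per membrane length with two-layer, no-primary and no-bridge sections. The bridge adds up to roughly 10–15 nm, which I can accept for layers around 100 nm apart.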